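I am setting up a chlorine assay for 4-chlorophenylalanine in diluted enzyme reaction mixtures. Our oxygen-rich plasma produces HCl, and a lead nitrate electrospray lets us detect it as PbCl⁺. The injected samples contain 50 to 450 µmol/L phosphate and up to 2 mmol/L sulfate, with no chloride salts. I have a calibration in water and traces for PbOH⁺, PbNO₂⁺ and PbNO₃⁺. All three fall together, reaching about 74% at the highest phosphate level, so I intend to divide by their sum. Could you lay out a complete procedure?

The most important change is to correct with measured chlorine response. With lead in phosphate, reagent depletion is roughly triple the loss of PbCl⁺, even when all three ions fall together. Your division could put the worst samples about 25% too high. Phosphoric acid produces PbH₂PO₄⁺, which probably still reacts with HCl, less efficiently, to yield PbCl⁺ and H₃PO₄. This reaction has not been shown directly.

1. Confirm the metal. Aqueous formation constants are a useful guide to gas-phase selectivity. Seek a multiply charged metal with a first chloride log K above 1 and above that for nitrate. Check nitrite, since the plasma makes HNO₂, and avoid strongly hydrolyzing metals. Lead is suitable, whereas barium lacks this selectivity.

2. If you compare candidates, record both sensitivity and reactivity, which is sensitivity divided by total reagent ion intensity, including hydrates. Expect lead to be hard to beat on sensitivity.

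3. Run blanks, because chloride in the lead electrolyte can worsen your detection limit.

4. Inject a fixed analyte concentration in replicate with 0, 50, 150, 300 and 450 µmol/L phosphate. Repeat with 2 mmol/L sulfate, which should matter little.

5. At each level, record S, the chlorine response relative to the clean standard, and f, the fraction of original reagent ions remaining. Scan widely for new lead-containing ions.

6. Fit S ≈ f + α(1 − f), where α is the converted ions' apparent relative reactivity. A starting value of 0.7 predicts S near 0.92 at f = 0.74. This is an unvalidated approximation, so refit it for your setup and each matrix, and use it only to interpolate.

7. Divide each blank-subtracted, unnormalized area by the appropriate S, then apply your water calibration.

8. Verify spike recovery in real reaction mixtures. Complex matrices and phosphorus above about 500 µmol/L remain untested, so dilute and remeasure any sample that exceeds that level or recovers poorly.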